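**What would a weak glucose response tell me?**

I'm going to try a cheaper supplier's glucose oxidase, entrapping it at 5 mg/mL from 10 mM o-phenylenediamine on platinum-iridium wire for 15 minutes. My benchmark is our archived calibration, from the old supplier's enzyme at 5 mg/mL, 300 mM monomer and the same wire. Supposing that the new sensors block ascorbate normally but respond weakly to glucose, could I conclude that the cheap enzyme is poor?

**Best answer**

You'd be judging an ingredient after a capture step that differs between the groups. Output then reflects how much was captured as well as how good it is, and an intact barrier doesn't show equal capture.

Your new enzyme gets the dilute bath, so you could reject a perfectly good product.

Lowering monomer from 300 to 10 mM can by itself reduce sensitivity around fiftyfold while sparing ascorbate rejection. It probably loads less active enzyme, for all that the enzyme-to-monomer ratio rises. Experience varies among labs, so check directly: make several sensors from each enzyme at 300 mM, plus the new enzyme at 10 mM. You can use 1 mg/mL throughout, which is normally enough at 300 mM. Compare glucose slopes, and blame the supplier only if its enzyme falls short at matched monomer concentration.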